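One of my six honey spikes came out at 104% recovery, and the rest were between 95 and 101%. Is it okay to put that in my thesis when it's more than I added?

Yes, report it as 104%. Recovery is a measured amount divided by a nominal one, and both carry small errors from pipetting, calibration and instrument response. When true recovery is close to 100%, some results will naturally land above it.

Six results between 95 and 104% are very good for honey. A commonly used criterion in trace analysis is a mean recovery of 70 to 120% with a relative standard deviation of no more than 20%, and you are comfortably inside that. Cite whichever guideline applies to your analyte and concentration.

Keep all six values, without capping the high one at 100% or rerunning it, since either would bias your results. You could write, "Mean recovery from honey spiked at [level] was [mean]% (RSD [value]%, range 95 to 104%, n = 6)." State whether you subtracted an unspiked blank and whether your sample results were corrected for recovery. The 104% needs no special explanation, and if an examiner asks, it is ordinary measurement variation.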